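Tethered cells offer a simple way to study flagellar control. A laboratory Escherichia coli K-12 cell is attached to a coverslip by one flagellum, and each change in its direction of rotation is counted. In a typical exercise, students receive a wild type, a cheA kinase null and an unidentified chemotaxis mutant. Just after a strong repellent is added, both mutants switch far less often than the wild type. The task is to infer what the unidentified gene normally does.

A quick verdict that the gene activates signaling could have the sign backward. A motor switches rarely when low signal holds it counterclockwise, but also when very high signal holds it clockwise. Losing an inhibitor and adding strong repellent can therefore give a count resembling that of a kinase null.

Begin by measuring all three strains from zero repellent through the wild-type plateau, sampling closely around half the plateau dose. Use the same time window throughout and record rotation direction. Allow the fitted curve to fall. An inhibitor mutant may switch more than wild type under weak stimulation and less under strong stimulation, although a severe mutant may already be past its peak without repellent.

Next, weaken the pathway without abolishing it, for example by partly lowering kinase activity. Switching should return if signal was excessive, whereas an already deficient pathway should not recover. Finally, substitute an activating receptor allele for the repellent to exclude toxicity.

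Such inversion must be tested in each system, especially where the output is graded.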